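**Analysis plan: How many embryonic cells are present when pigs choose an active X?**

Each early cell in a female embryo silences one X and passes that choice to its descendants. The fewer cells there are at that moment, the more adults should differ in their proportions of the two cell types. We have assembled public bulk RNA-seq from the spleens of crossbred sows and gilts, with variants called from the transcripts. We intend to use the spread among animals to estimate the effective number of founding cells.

**Screen every sample on its autosomes before calculating any variance.** We will put the two autosomes most similar in size to the X through exactly the same calling, filtering and fitting, and discard a pig if either folded estimate is 0.60 or higher.

Some public libraries are imbalanced across chromosomes, for reasons still uncertain. Their X values resemble real skew, even with narrow intervals and reference bias removed. Our calculation squares departures from 0.5, so an animal at 0.80 contributes nine times as much as one at 0.60. A few false extremes would inflate the variance and make the founding population look too small.

**Site selection.** We will correct mapping bias, require ten reads on each allele, take the best-covered SNP per gene, and drop sites with an average reference fraction outside 0.40–0.60. To remove pseudoautosomal and escape regions, we will mask megabase bins averaging below roughly 0.65 among pigs provisionally at 0.70 or more, lowering both thresholds if such pigs are scarce.

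**Estimation.** Each reference fraction r becomes x = max(r, 1 − r). Given at least ten SNPs on a chromosome, we will find the maximum-likelihood μ, bounded by 0.5 and 1, for Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

**Exclusion.** We will confirm the expected autosomal baseline of 0.50–0.60 and plot the controls against one another and the X. Three raised values indicate a global effect. One raised autosome also disqualifies, since its cause might extend to the X.

**Cell number.** For retained pigs, V is the mean of (μ − 0.5)² on the X. Assuming independent, unbiased choices and no later selection, the effective cell number is N = 0.25/V.

**Limits.** N will be approximate. Ratios below 0.60 are poorly resolved, nearly complete skew is invisible without DNA, and our empirical screen cannot catch X-specific artifacts.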